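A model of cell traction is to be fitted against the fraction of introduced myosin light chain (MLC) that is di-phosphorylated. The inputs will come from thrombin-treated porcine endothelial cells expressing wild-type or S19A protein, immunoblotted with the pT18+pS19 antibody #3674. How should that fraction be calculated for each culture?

S19A loses one site but retains T18. Once phosphorylated there, it binds #3674 on blots, possibly because recognition relies chiefly on pT18. Ordinary gels superimpose all phosphorylation states, so this singly phosphorylated protein would enter the model as doubly phosphorylated.

The count must therefore come from mobility. Run Phos-tag gels, probe for total MLC, and exclude endogenous bands using a vector control. With T18A/S19A marking zero phosphates, measure the ascending bands I0, I1 and I2. Fit traction against I2/(I0 + I1 + I2), counting S19A's one-phosphate band in I1.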